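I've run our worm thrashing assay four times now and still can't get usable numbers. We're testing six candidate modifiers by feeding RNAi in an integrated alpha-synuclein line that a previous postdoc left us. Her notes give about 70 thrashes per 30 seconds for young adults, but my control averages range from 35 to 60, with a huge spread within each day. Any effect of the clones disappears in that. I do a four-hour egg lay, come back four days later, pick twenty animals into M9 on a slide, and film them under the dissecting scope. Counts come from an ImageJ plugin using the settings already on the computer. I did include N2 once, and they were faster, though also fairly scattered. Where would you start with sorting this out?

I'd start with the plugin, since N2 scatters too.

1. Hand-count 15 worms from existing videos in slow motion. If the counts disagree, fix the frame rate, threshold and size settings, then reanalyze. Check whether her thrash meant one bend or a full cycle, a twofold difference.
2. If the counts agree, tighten staging. Four days at 20°C is normally past young adulthood, so pick L4s and assay 24 hours later.
3. Standardize swimming with a fixed M9 volume and temperature, one minute of settling, and filming at 30 frames per second. Small drops warm quickly over the lamp.

Run only N2 and empty-vector controls on two days before retesting the clones. If the line alone stays erratic, thaw an early stock and raise bleached eggs on OP50 and on pure empty-vector HT115, since changing food can expose a background mutation. If it lags only on HT115, check whether an independent integrant does too.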